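What can an error bar leave out? Rabbits given an identical vaccine can make antibodies of different potency from one cohort to the next, for unknown reasons. Assaying stored and fresh samples together cannot remove that difference.

Likewise, a lifespan curve may credit a drug with slowing aging in one mouse cohort but not another, probably because the fitted parameters compensate for each other while husbandry shifts death times. Both estimates omit variation in something their repeats shared.

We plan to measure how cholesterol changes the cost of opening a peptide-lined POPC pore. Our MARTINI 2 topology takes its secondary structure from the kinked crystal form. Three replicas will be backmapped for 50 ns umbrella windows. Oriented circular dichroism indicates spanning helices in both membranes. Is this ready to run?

Not yet. The topology is our single cohort, inherited by every replica. Its hinge can trap U-shaped peptides that survive backmapping, adding tens of kJ/mol to an apparently converged profile. Unequal trapping would distort the cholesterol effect. Unlike a cohort, however, the topology can be chosen from evidence. Other labs report mixed results, so check as you go.

1. Assign every residue as helical, as the dichroism supports.
2. Hold at nucleation coordinate 0.7 for 5 µs, restarting with a target 0.025 higher until peptides line the defect, before opening the pore further.
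3. Count spanning and U-shaped peptides in each membrane, before and after backmapping.
4. If affordable, run the hinged version and report it separately.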